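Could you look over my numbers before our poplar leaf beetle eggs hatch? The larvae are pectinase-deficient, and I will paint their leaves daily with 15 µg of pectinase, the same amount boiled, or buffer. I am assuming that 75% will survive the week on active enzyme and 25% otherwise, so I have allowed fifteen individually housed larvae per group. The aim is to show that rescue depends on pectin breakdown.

Plan for about 50% survival on boiled enzyme. Your larvae can hardly reach the protein within leaf cells, so even 15 µg lying on the surface may feed them enough to matter. Distinguishing 50% from 75% takes about 55 larvae per group for 80% power at two-sided α = 0.05.

Add a group receiving 15 µg of albumin. Compare it with buffer to measure the protein benefit, and compare active with boiled enzyme to measure catalysis. The midpoint is a guess from narrow evidence, so test it on your first hatch.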